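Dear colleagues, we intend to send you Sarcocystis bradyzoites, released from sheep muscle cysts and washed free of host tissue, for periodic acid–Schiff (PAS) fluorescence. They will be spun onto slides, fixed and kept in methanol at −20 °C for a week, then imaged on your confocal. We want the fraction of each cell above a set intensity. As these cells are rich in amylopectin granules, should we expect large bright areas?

Muscle autofluorescence would be most people's first thought, but your washing removes that tissue.

Your forecast does assume that plenty of material means plenty of signal after preservation. Fixation and storage can alter that relationship, and a set threshold converts any loss of brightness into an apparent loss of area.

The step in question is the week in methanol. Alcohol has a good reputation from glycogen work, where it prevents leaching, but insoluble amylopectin has little need of that service. In the related parasite Toxoplasma, this treatment weakens cyst PAS fluorescence while leaving relative trends intact. There is no explanation yet, nor a figure for the loss. For Sarcocystis, then, I suspect you would get smaller bright areas than the stores warrant, but I can't promise it.

Before sending the full set, please divide one suspension. Treat half as planned. Give the other half the treatment that yields strong signal in Toxoplasma: 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), followed by PBS at 4 °C for the week. We will stain both together and use identical settings. If the methanol half is dimmer, prepare all your slides with paraformaldehyde and cold PBS, and we'll set the threshold on those.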